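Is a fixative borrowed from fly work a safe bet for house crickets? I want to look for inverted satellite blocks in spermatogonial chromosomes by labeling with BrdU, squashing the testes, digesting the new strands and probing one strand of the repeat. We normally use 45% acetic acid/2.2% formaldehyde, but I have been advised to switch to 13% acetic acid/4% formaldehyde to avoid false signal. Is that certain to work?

No, it is untested in crickets, but it is the first thing to try. In Drosophila testis squashes probed for the rDNA spacer, the 45% fixative gives CO-FISH signal in the absence of BrdU, while the 13% recipe gives scorable sister-specific signals. That comes from laboratory experience and not from measuring the two against each other. Treat the artifact as possible in your material, where a spurious spot on the other sister could pass for an inversion.

Set up three groups in your first run: unlabeled testes in your old fixative, unlabeled testes in 13% acetic acid/4% formaldehyde for 4–5 minutes, and BrdU-labeled testes in the new fixative as a positive control. Nick, digest and hybridize them together.

Should both unlabeled groups light up, repeat without exonuclease III. Loss of signal points to unwanted nicks, and persistence points to denaturation, leftover RNA or nonspecific binding.

The result to look for is a blank unlabeled 13% slide beside clear spots on the labeled one. With that in hand, fix your whole inversion series in the 13% recipe.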